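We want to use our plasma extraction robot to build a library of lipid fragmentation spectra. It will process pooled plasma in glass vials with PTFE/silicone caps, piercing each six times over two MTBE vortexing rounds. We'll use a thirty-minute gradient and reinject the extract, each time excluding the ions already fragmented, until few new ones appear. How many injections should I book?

That depends on how many of the ions come from plasma, and your method repeatedly wets a closure that it has already damaged. Where a film is all that separates solvent from an extractable material, holes in the film let that material into everything you collect.

Repeated piercing will fracture the PTFE, and the swirling MTBE will carry off polysiloxanes from the silicone. The spectrometer selects intense ions whatever their origin, so you could spend injections cataloguing the cap. Excluding those masses would free some scans, but it would not restore lipid signals suppressed in the source.

Make the extract under simple PTFE discs with nothing behind them. Polysiloxane peaks typically drop to less than a hundredth, though how many more lipids that reveals is unknown. Install a conical side-port needle too, because blunt points sometimes core the discs and clog. The lack of resealing is acceptable with prompt processing and a tray at about 4°C. Then run a short series of injections of that cleaner extract, and base your booking on where new lipid spectra level off.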